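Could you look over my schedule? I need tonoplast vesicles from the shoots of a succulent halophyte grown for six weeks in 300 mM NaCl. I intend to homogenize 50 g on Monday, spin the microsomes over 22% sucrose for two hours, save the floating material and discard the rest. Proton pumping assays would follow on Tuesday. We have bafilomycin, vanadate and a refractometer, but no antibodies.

Add an overnight calibration, because the material you intend to discard may contain most of your tonoplast. Shoot tonoplast from Salicornia bigelovii settles at an estimated 26–31% sucrose (1.11–1.13 g/mL), too dense for a 22% layer to stop. Whether your plant behaves similarly needs checking.

On Monday, measure sap osmolality and adjust your homogenization medium to match. Centrifuge the microsomes through continuous 20–45% (w/w) sucrose for roughly 14 hours at 100,000 × g and 4°C.

On Tuesday, divide the gradient into a dozen equal portions and measure their sucrose content. Assay bafilomycin-sensitive ATPase for tonoplast, vanadate-sensitive ATPase for plasma membrane and chlorophyll for thylakoids. Plot each portion's percentage of total tonoplast activity, then pool the peak. Later preparations can use two steps enclosing that peak, provided EDTA and magnesium stay constant.

Test the pool for bafilomycin-sensitive fluorescence quenching that ammonium reverses.

If an overnight run is impossible, collect between 22% and 34% layers after three hours. This shortcut is untested, so also assay the upper band and pellet.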